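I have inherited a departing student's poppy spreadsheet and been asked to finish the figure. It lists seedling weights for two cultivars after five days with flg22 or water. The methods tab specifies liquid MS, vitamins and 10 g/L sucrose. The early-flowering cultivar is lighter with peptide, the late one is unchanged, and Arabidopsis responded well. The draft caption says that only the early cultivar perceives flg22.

Ten grams per litre is 1% sucrose, enough to conceal growth inhibition in a responsive poppy. That leaves the caption unsupported. The Arabidopsis result reassures me about the peptide, but that species responds in sugary medium anyway.

I need new weights from sucrose-free wells. I'll grow both cultivars with water or 5 µM flg22, with and without sucrose, using eight or more seedlings per group in each of two independent runs. MS strength and replacement schedule must match. The case against sugar rests on little evidence, and this lets me check it in our material.

Within each run, I'll divide each cultivar's treated mean by its mock mean from the same medium, subtract that from one, and multiply by 100. If the cultivar gap closes without sucrose, my caption will call it medium-dependent.

If the late cultivar still shows nothing, I'll measure its reactive oxygen burst with luminol on leaf discs before calling it insensitive. Luminol on whole poppy seedlings could miss a real response.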